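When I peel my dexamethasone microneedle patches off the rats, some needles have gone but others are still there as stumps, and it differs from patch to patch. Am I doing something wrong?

Probably nothing major. Short, blunt stumps are normal because needles rarely enter to their full length, but variation between patches usually means uneven insertion on loose, curved rat skin.

Look at the used patches under a microscope, since the pattern suggests the fix:

- Taller stumps along one side or around the edges suggest uneven pressure. Support the skin on something firm and press through a flat plate or applicator for 30 seconds.
- Clusters of sharp needles suggest stubble or lifting. Clip and depilate the day before, dry the skin, and secure with adhesive film and an elastic wrap.
- Long, rounded stumps suggest incomplete dissolution. Compare your usual wear time with double that.
- Bent tips suggest moisture softening, so store patches sealed with desiccant. Jagged ends suggest snapping, so press vertically and peel gently.

On a spare site, apply methylene blue straight after removal. Missing dots point to insertion, while a full grid with long stumps points to shallow entry or insufficient time. Check unused patches for moulding defects too.

Whether it matters depends on where the dexamethasone sits, as tip-loaded needles can deliver well despite stumps. Assay five or six used patches and skin swabs against unused patches. If delivery is adequate and consistent, carry on. If it stays variable, concentrate the drug in the tips.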